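**PKA-substrate phosphorylation can fall while the downstream response stays intact**

When predicting inhibitor effects on cAMP and protein kinase A (PKA) signaling, it is natural to expect a PKA-substrate phosphorylation blot to track function. In cultured human aortic smooth muscle cells at 20°C, the two separate. Prostaglandin E2 (PGE2) suppresses histamine-evoked Ca2+ signals substantially through PKA, yet several inhibitors reduce phosphorylation without lowering maximal suppression.

The competitive cAMP antagonist Rp-8-CPT-cAMPS (1 mM) abolishes phosphorylation evoked by 8-Br-cAMP (10 mM, 20 minutes) and partly reduces that evoked by PGE2 (10 μM, 5 minutes). Both functional curves shift roughly threefold to the right, with unchanged maxima. Inhibiting adenylyl cyclase with 1 mM SQ 22536 plus 200 μM DDA removes most PGE2-evoked cAMP and reduces phosphorylation, but spares the whole functional curve. The PKA-anchoring disruptor st-Ht31 also reduces phosphorylation and spares the curve.

PGE2 may deliver enough cAMP locally to saturate the PKA controlling Ca2+ and partly outcompete the antagonist. This isn't established, and the substrate controlling Ca2+ might simply need less PKA activity than the blotted proteins.

Function is not always spared. H89 and the virally expressed inhibitor peptide PKI lower both phosphorylation and maximal suppression by PGE2. Cyclase inhibition roughly halves sensitivity through EP4 receptors, which generate less cAMP than EP2 receptors. Don't assume that the readouts either separate or agree in other cells, in intact vessels, at 37°C, or with other receptors or antagonists.

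1. Check your system by running a PKA-substrate blot and the functional assay on sister wells, with and without 1 mM Rp-8-CPT-cAMPS. Include basal, half-maximal agonist, maximal agonist and a phosphorylation-matched dose of 8-Br-cAMP. Weaker bands with unchanged maximal function show that the readouts separate.

2. Measure function across full concentration curves, which reveal shifts that a saturating dose hides. Report the maximum and ΔpIC50 (control minus inhibited); the fold shift is 10^ΔpIC50.

3. Cross-check with an inhibitor acting at another site. H89 (10 μM) reverses the antagonist's ranking, abolishing PGE2-evoked phosphorylation while inhibiting 8-Br-cAMP-evoked phosphorylation less, but it also inhibits other kinases. Viral PKI with an inactive mutant control works for confirming PKA dependence. Verify delivery by blot, expecting VASP phosphorylation at 100 nM PGE2 to fall by about half.

4. When inhibiting cyclase, include submaximal agonist doses and confirm that cAMP and phosphorylation fall. Don't treat an unshifted curve as proof of local saturation.

5. Predict each readout separately. For PGE2 with Rp-8-CPT-cAMPS in these cells, predict partly reduced phosphorylation even though the maximal functional response is unchanged.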